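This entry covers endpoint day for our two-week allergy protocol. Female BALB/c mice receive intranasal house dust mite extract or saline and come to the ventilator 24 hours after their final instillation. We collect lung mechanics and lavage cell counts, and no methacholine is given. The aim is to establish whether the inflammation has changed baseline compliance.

1. Record any oscillometry and partial pressure–volume loops first, because what follows is terminal. Treat them as secondary outcomes. They fall by only about 3% and 6%, so a null result from either does not establish normal compliance.
2. Degas the lungs. With the mouse deeply anesthetized, ventilate with pure oxygen for about five minutes, then close the airway for about five so the gas is absorbed. Never skip this step, since compliance measured from the airless state drops by roughly 35%. The common starting volume is probably what helps.
3. Ramp slowly to 40 cmH₂O, then withdraw to −10 cmH₂O, to cover the entire volume range. The volume delivered is total lung capacity.
4. Report C = ΔV/ΔP on the straight part of deflation, around 3–7 cmH₂O, as the primary outcome. Keep the window fixed so animals are comparable.
5. Check for leaks and incomplete degassing, since both distort volumes. In exposed mice, expect capacity to be about a quarter lower and C to decline as lavage eosinophils rise.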